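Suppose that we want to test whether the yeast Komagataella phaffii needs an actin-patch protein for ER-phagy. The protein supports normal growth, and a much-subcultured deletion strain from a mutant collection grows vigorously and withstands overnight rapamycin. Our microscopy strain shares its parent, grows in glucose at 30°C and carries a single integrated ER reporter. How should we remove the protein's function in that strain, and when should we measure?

Variable reporter dosage, a common concern, is dealt with by the single integrated copy. The weak point is that our only evidence of tolerance comes from a mutant that has been grown repeatedly since it was made.

A population carrying a handicap does not stay as it was built. Rare members that get around the handicap leave more descendants, until they are the stock. With certain yeast editing plasmids, for instance, the biggest colonies are poorly edited, probably because they have discarded the taxing machinery.

The vigorous deletion strain may likewise descend from an escapee, in this case one with a second mutation. Copying its protocol would then overestimate survival, and we might mistake dying cells for an ER-phagy defect.

When a collection mutant is healthier than its gene's role predicts, expect the remake to be sick. Fresh Saccharomyces end3Δ cells die extensively in 16 hours of rapamycin, which a probably suppressed library strain tolerates. Whether Komagataella behaves alike must be checked, by comparing old and new knockouts for heat sensitivity and survival during treatment. Meanwhile, plan on an inducible degron. Try 90 minutes of depletion, confirm protein loss, add rapamycin, and score an early step, such as receptor recruitment, at zero and three hours. These timings are borrowed, so verify viability, and include inducer-treated cells lacking the degron.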